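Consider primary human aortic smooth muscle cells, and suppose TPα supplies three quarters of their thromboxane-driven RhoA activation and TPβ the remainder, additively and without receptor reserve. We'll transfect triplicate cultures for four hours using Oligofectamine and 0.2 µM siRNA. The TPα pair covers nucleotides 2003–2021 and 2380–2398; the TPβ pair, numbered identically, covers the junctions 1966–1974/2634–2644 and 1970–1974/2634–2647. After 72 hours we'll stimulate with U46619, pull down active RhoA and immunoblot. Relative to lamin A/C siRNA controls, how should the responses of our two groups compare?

Let's draw the two messages, since they come from one gene and we might silence both at once. TPβ joins nucleotide 1974 to 2634, removing the stretch that TPα retains. Both TPα siRNAs sit inside that stretch, so mature TPβ mRNA has no site for them. Both TPβ siRNAs span a junction that TPα lacks.

We should still look at the partial matches, because TPα contains the two halves separately, and the more lopsided siRNA matches at least 14 consecutive bases. That could cause some repression, but how much would matter? If we assume roughly 70% knockdown of each intended target, silencing TPα removes about 52 points of the response and silencing TPβ about 18. To close that gap, the TPβ pair would also have to remove nearly half of TPα. That is a lot to ask of incomplete matches, so a slight narrowing is more plausible than a tie.

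Now we look at our reference. The lamin A/C cultures share the lipid, RNA load and 72-hour wait, so those effects should largely cancel. Losing lamin does not cancel, and it could alter cytoskeletal tension and RhoA activity. However, we divide both groups by the same control, so it would shift both percentages without changing their order or ratio. A drop of roughly a fifth in the control could hide the small TPβ effect, which a non-targeting siRNA would reveal, but the gap between our groups would remain.

With additive signalling and no receptor reserve, we expect TPα knockdown to reduce U46619-induced RhoA activation about three times as much as TPβ knockdown, given similar efficiencies. Complete silencing would leave 25% and 75% of the control response, respectively. Realistic partial silencing should leave roughly 50% and 80%, with the smaller decrease harder to see on a blot.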